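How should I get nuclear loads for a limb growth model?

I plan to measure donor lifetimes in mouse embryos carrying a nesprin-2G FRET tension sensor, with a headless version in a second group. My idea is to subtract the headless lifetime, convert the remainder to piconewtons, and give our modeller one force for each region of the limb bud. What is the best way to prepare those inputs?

Best answer: Change the inputs, because that subtraction will give you the wrong sign. Stretch lengthens donor lifetime, so headless controls usually read shorter than their sensors. In mouse limb bud, however, the mTFP-Venus nesprin-2G sensor reads shorter than its control, and shortens further when contractility is inhibited. Your model would receive apparent compression from a sensor that responds to relaxation.

Image both constructs under identical conditions and compare their means. Confirm that the control sits at the nuclear envelope and reads steadily across your regions. That supports regional comparisons, although it does not make the control a zero.

In the same series, include donor-only embryos to define zero FRET. Give sensor and control embryos either vehicle or 5 µM Y-27632 for 1 h in roller culture. A usable baseline reads shorter and stays steady while the sensor moves at least partway towards it.

With your construct, expect a reversed order in which only the sensor responds. Give the modeller regional lifetime differences within the full-length sensor, and have the model predict which regions carry more tension.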